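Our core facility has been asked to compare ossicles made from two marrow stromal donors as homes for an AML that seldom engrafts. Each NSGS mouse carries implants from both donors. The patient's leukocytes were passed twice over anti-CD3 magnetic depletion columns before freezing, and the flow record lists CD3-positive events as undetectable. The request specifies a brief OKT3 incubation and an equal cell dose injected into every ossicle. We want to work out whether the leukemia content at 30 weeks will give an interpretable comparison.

Go ahead with direct ossicle injection as requested. The justification follows from which cells enter the implant and what they can become.

The human signal at harvest has two main possible sources, leukemia and the patient's T cells. Each contributes according to how many cells survive delivery and how much they subsequently grow. When unsorted leukocytes receive only brief OKT3 treatment, T cells placed in an ossicle or bone can escape control, perhaps because coated cells are cleared less readily there than in blood. A weak leukemia may then be overtaken by graft-versus-host disease. In that setting, intravenous delivery is better and seeds ossicles about equally well without irradiation.

Here, however, the columns have already removed the T cells, and flow cytometry confirms it. Control no longer depends on antibody-mediated clearance, so there is no reason to abandon a route that gives each implant a known dose.

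1. Allow the ossicles 4–8 weeks to develop.
2. Thaw and count the depleted cells, carry out the requested incubation, and inject equal viable numbers into each implant.
3. Follow body weight and clinical condition regularly. Stain blood roughly monthly for human CD45, CD3, CD33, CD34 and CD14.
4. Record engraftment when human CD45-positive cells carrying CD33, CD34 or CD14 reach 1%. Tally CD3-positive cells separately, and increase welfare checks if they reach 1%.
5. Collect tissues at about 30 weeks, or earlier for humane reasons. Process every ossicle and the mouse marrow individually, even if blood was negative, since small grafts mostly remain in ossicles.
6. Confirm patient mutations in sorted blasts, and compare variant allele frequencies between the input and replicate mice.
7. Compare the two stromal donors within each animal.

The sample could still fail to grow. The evidence on delivery is also thin and inconsistent across laboratories, so check in your monthly bleeds that T cells remain absent.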